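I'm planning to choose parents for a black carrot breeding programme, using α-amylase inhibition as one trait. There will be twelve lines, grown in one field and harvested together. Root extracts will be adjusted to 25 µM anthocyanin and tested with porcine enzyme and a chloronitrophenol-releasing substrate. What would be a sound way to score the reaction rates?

Before choosing a detector, consider that the material being scored will share a solution with the product being counted. In any such assay, a sample has two ways to move the reading: by changing how much product forms, and by changing how visible it is. Opposing effects can cancel, and a blank with no product gives no hint of it.

At 405 nm, black carrot extracts can exaggerate chloronitrophenol release enough to hide real inhibition, perhaps because other extracted compounds deepen its colour. You could therefore cull a useful parent. Neither enzyme-free blanks nor HPLC purification can be relied on to prevent this.

Experience varies between labs, so find out whether your lines are affected. You can screen by absorbance, but leave any line at or above the control rate unscored until you have measured it by calorimetry. Hold about 1 mM substrate at 37 °C with no extract, and with extract at 100 and 25 µM anthocyanin. Start each run with one injection of enzyme, to about 5 nM. Inhibited runs begin at lower power and finish later, and should give similar total heat. If inhibition at 25 µM appears only by this method, score all twelve lines with it, at equal concentrations and beside a commercial reference inhibitor.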